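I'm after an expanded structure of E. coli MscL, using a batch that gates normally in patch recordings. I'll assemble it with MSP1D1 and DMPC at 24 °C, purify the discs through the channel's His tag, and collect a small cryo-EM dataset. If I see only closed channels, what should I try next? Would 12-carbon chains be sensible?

Inactive protein would be the usual suspect, but your batch gates normally.

I would question the assumption that a trend from large membranes continues into a patch only nanometers wide. A surrounding wall restricts how molecules pack and spread, sometimes enough to overturn the trend. Your scaffold is such a wall, so moving to ever shorter chains could consume the batch and yield more closed structures.

Go longer instead. Although bulk thickness predicts otherwise, MscL stays closed in DMPC and DOPC discs and shifts into flattened, expanded states in DSPC. The reason is unsettled, though sparse lipids stretched across the disc may supply tension.

Use about 1:1:80 channel, MSP1D1 and DSPC. Incubate for 40 minutes at room temperature, then with detergent-adsorbing beads overnight at 4 °C. Don't warm the mixture toward DSPC's 55 °C melting point, since that is untested and might weaken the effect. Before returning to the microscope, use DEER on spin-labeled channels to confirm a larger departure from closed-state distances than in DOPC.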